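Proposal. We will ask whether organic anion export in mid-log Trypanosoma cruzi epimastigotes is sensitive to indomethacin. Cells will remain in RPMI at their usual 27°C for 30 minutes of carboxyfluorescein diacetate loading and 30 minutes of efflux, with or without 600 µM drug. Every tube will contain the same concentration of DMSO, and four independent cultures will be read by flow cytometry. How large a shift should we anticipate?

Review. Solvent effects are the obvious objection at this dose, but the matched DMSO accounts for them. I am more concerned that the assay takes its temperature from the culture routine. Blocking a process can produce only as much difference as that process would have made, so conditions in which it is sluggish can make an effective blocker look feeble.

Your signal is the dye that vehicle cells expel and treated cells keep. At 27°C, I would anticipate no more than about a fifth of cells moving into the retaining gate after control subtraction. You might then describe export as largely insensitive to indomethacin, and understate the very activity you want to study.

Epimastigotes show this inhibition much more clearly at 37°C, where the same dose shifts about half of them. The reason is probably quicker clearance from the controls, with a possible contribution from altered loading. Those sizes rest on a single strain, so treat your first culture as a pilot.

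Please revise the paragraph to put loading and efflux at 37°C, with a parallel 27°C arm describing transport at insect temperature. Keep indomethacin at about 600 µM in both steps, since 300 µM is too little and 900 µM is toxic over a day. Check viability in the warm tubes, and set a separate gate from each temperature's vehicle control. Reserve an aliquot on ice after loading, so that you can tell greater uptake from blocked export.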